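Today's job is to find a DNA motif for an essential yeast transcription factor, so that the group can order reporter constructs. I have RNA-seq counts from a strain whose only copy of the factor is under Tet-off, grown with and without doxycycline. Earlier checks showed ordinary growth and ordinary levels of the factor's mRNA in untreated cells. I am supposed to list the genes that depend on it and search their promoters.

Most people would feed the doxycycline-responsive genes straight into a motif finder. But the promoter swap may already have weakened the factor's function, despite those checks. Its most sensitive targets could be low in both samples and never reach my list, leaving me to build a motif from the leftovers.

Before anyone orders reporters, I will request a matched run of the wild-type parent, the conditional strain and an add-back with the factor's own promoter and terminator. Each needs independent cultures, with and without a repressing dose that mostly spares growth.

For every candidate target, I will compute untreated over wild type (U/W), repressed over untreated (R/U) and their product (R/W), after dividing R by the parent's fold response to the drug. I will select on R/W. Genes that start low and recover in the add-back stay in, even if doxycycline does nothing further. Unrescued changes could reflect another mutation or either construct, so I will set them aside.

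I cannot tell yet whether this strain is affected. Once a second transformant agrees, I can run the search.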